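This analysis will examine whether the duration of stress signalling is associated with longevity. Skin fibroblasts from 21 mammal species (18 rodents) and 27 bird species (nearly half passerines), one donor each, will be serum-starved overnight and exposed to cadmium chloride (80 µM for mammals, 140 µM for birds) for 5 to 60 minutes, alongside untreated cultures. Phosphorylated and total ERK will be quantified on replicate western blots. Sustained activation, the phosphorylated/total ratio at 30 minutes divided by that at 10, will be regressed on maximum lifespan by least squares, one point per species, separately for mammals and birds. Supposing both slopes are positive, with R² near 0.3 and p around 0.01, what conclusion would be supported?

An R² of 0.3 corresponds to a correlation of about 0.55, a moderate relationship. The first question is whether shared ancestry could manufacture it, since related species are not fully independent and both samples lean on one order. At this correlation, significance at 0.05 would be lost if the effective sample fell below about 13, from 21 mammals or 27 birds. That could happen in one group, so the quoted p values are probably optimistic. However, non-independence mainly inflates uncertainty and does not favour a positive slope. Lifespan varies widely within rodents and among bird lineages, and the same direction appears in two separately evolved classes. Ancestry alone would need to produce a sizeable, matching accident in each, which is the less likely explanation.

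Body size is another candidate, because it tends to rise with lifespan in both classes. If mass and lifespan correlated at roughly 0.7, mass would need to correlate with the ERK index at nearly 0.8 to explain the whole trend. That is demanding for a blot ratio from one donor per species, although a partial contribution is plausible.

The index also needs careful wording. A high ratio of 30 to 10 minutes can arise from a late rise as well as a slow decline, and the full time course will distinguish these. The different cadmium doses do not affect the slopes, since each regression uses a single dose.

The supported conclusion is that, in both the sampled mammals and the sampled birds, fibroblasts from longer-lived species tend to show more sustained or later ERK phosphorylation after cadmium, with lifespan accounting for about 30% of the variation. A phylogenetic regression including log mass would refine the estimate, probably weakening it without reversing it. The result is an association and does not show that prolonged signalling extends life.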